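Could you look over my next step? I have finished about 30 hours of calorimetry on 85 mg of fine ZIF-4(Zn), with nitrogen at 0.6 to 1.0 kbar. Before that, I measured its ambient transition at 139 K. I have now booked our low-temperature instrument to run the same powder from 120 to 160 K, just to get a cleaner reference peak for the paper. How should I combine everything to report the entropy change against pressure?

Widen that scan to at least 230 K, or you may see only baseline. Nitrogen gets into ZIF-4, and 30 hours is enough to change it lastingly, even so far below its reported collapse limits. Look for a peak tens of kelvin higher, with perhaps a tenth of the original entropy change.

Next, give this powder its own sample name and get quantitative diffraction above and below whatever peak you find. Expect a substantial amount of dense, inactive polymorph, which vacuum probably will not reverse. From the mass fractions, work out f = 1 − w(dense) − w(untransformed), and publish both ΔS(total) and ΔS(total)/f. Call the second a lower bound if you cannot account for all inactive material.

Use the new scan as your reference, and report the 139 K result separately. Fit neither into dT/dp, since even the recovered powder probably lost gas on venting.

Your earliest runs may have caught the sample while it was changing. These estimates rest on little evidence, so expose fresh portions for, say, 6, 12, 24 and 48 hours, and see when their ambient peaks settle.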